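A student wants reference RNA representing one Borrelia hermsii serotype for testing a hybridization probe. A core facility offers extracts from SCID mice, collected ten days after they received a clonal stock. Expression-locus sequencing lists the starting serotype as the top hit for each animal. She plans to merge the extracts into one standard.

1. What would accepting those hits get wrong? It could certify mixed RNA as pure. Switching continues without antibodies, so most day-10 samples probably contain variants alongside the founder.

2. How should she check? She should compare each animal's expression-locus digest and trace with the stock's, looking for extra bands after complete digestion and for double peaks.

3. What should she request instead? She needs earlier samples, typed before merging. Day 3 is plausible, but the sparse evidence for it concerns immunocompetent mice, so serial SCID samples should decide.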